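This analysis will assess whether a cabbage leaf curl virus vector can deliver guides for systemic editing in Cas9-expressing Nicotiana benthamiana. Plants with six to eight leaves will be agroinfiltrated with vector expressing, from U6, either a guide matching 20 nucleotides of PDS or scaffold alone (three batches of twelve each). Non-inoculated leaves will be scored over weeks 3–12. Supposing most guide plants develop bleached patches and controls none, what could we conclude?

Let's follow the vector into the plant. Over days to weeks it replicates and spreads towards young leaves. In each infected nucleus, U6 produces guide, and waiting Cas9 loads it and cuts PDS. Once a cell loses its functional copies, its descendants lack protective carotenoids and bleach. That change persists until we score it, even if the virus fades.

The cell also defends itself by dicing viral RNA, so could we be seeing silencing? Its small RNAs are 21 to 24 nucleotides long, and effective virus-induced silencing generally needs a longer continuous match than our 20, usually much longer. A few small RNAs spanning the spacer might pair imperfectly, but they are unlikely to suppress PDS enough to bleach most plants. Could infection itself make leaves pale? It can, but our scaffold controls experience the same infection and show no patches.

We can therefore reasonably conclude that the vector delivers functional guide systemically, producing mosaic PDS knockout in non-inoculated leaves. Sequencing both PDS homeologues from bleached patches would provide the usual confirmation, and we'd expect indels at the cut site. The patches alone don't give us an editing efficiency or show that edits are heritable.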